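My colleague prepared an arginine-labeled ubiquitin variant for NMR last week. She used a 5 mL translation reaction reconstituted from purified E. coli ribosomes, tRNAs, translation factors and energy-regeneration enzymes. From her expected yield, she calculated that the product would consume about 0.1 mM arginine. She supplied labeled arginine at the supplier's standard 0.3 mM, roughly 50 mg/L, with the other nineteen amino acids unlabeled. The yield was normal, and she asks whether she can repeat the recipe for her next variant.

Her calculation is appropriate. A dose near 50 mg/L would deserve attention in living, non-auxotrophic E. coli, where the cells can build unlabeled arginine from glucose and ammonium. There, a consumption estimate tends to fall short despite feedback inhibition, and strong labeling generally takes 80–120 mg/L. Even that range varies by laboratory and needs local confirmation.

The deciding detail is that her reaction was assembled from purified components. It contains no arginine biosynthetic pathway, so the arginine she adds is essentially all that the ribosomes can use. A threshold from growing cultures has no bearing on it. What matters is having enough amino acid to sustain translation, and she supplied about three times the expected consumption, with a normal yield.

She should repeat the recipe. For the new variant, she can multiply the expected molar protein concentration by its number of arginines and confirm that 0.3 mM remains a comfortable excess. She should again use an amino acid mixture without unlabeled arginine, and verify the product with a routine intact mass measurement.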